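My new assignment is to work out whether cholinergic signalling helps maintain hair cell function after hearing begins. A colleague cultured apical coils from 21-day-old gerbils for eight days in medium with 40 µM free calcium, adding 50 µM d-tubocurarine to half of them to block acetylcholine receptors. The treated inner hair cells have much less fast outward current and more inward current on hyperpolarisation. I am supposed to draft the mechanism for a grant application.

Tubocurarine at 50 µM also blocks transducer channels, which changes my interpretation. Endolymph-like calcium helps preserve BK by increasing resting transducer current, and this drug removes that benefit. Cells in ordinary millimolar calcium regress for the same reason. They remain recordable for eight days, yet lose BK by about day 5 and regain around 100 pA of the immature inward rectifier I_K1. With tubocurarine, I would expect similar BK loss and perhaps several hundred picoamperes of I_K1, although these estimates rest on few cells.

I will first confirm the currents. I will read BK near −25 mV, 0.7–1 ms after a step from −84 mV. I will identify I_K1 by its activation during negative steps from −64 mV, without fitting leak at very negative voltages.

Next I need acute cells and day 8 cultures in ordinary medium for comparison. Testing the cholinergic idea requires an antagonist that I have verified spares transduction, applied in 40 µM calcium with matched controls. For now, my draft will name lost transduction as the likely cause.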